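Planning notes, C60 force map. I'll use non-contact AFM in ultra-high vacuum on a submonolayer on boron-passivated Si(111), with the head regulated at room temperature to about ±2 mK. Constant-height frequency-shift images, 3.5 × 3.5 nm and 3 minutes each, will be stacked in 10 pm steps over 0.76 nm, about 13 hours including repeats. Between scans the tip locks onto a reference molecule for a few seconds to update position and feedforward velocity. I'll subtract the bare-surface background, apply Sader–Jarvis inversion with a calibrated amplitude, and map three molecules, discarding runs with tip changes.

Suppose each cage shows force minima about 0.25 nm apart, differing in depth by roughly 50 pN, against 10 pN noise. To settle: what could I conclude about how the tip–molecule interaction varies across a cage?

The inversion uses each pixel's frequency shift across the whole height series, so the images must stay in register. Could drift over 13 hours create or distort the pattern? The tip is re-referenced after every scan, so the relevant error is only what builds up in 3 minutes after feedforward. With the head held to ±2 mK, the drift velocity should change very slowly. Even a residual of roughly 1–2 pm per minute would give only 3–6 pm per image, about 2% of the feature spacing and less than one height step. A small vertical offset would also mostly shift where a force curve reaches its minimum, with little effect on its depth. Drift is too small to explain this contrast.

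The 50 pN differences are about five times the noise and recur on three cages with an unchanged tip. Background subtraction removes the long-range contribution from the substrate, leaving the force due to the molecule. The 0.25 nm spacing is well below the roughly 0.7 nm cage diameter and comparable to the distance between neighbouring ring centres or second-neighbour carbons, although spacing alone does not identify the sites.

I could conclude that the tip–molecule interaction varies measurably within a single C60 cage. For this tip, the maximum attraction differs by roughly 50 pN between sites about 0.25 nm apart, so the map resolves real submolecular variation in force.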